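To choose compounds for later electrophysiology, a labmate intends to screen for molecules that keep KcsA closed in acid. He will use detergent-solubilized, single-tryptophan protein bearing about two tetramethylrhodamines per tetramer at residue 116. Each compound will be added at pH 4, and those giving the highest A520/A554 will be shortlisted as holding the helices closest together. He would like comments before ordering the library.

Dyes at residue 116 can touch whether the gate is open or closed, and that undermines the ranking. In this very preparation, acid opening separates the sites yet builds up the stacked dimers absorbing at 520 nm. A compound that preserved the ordinary closed state would leave the ratio low, and he would discard it.

He should include compound-free controls at neutral pH and pH 4, subtract a blank for each compound, and flag ratios that depart from the acid control, especially toward the neutral value. The reversal is established for acid as the trigger, so a compound-induced change could go either way and only identifies a candidate.

Each candidate then needs anisotropy measurements on his present protein and on a control with about 0.05 dyes per subunit. Homo-FRET between close dyes makes heavy labeling depolarize the emission, and opening weakens that effect. Lifetimes must remain constant, because a compound that shortens them also raises anisotropy. Advance the compounds that pass this check and preserve the closed channel's strong extra depolarization in acid.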